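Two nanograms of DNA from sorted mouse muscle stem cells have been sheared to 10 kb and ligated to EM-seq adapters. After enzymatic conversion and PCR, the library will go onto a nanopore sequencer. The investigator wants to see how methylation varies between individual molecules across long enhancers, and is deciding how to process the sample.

Every read descends from a strand that reached PCR unbroken between its adapters. If breaks occur randomly at a rate b per base, N strands of length L leave about N × exp(−bL) templates. Damage that is negligible at a few hundred bases can therefore matter at 10 kb. With small N, further amplification mostly supplies duplicates.

We therefore want to reduce b. A likely source of breaks is the usual denaturation at 85 °C in 20% formamide. Cooling alone risks leaving duplexes that APOBEC cannot deaminate efficiently. However, each percentage point of formamide lowers the melting temperature by roughly 0.6 °C. Moving to 67% lowers it by around 28 °C, easily covering a 5 °C reduction.

Accordingly, combine 6.6 µL of protected, cleaned DNA with 13.4 µL formamide, incubate at 80 °C for 10 minutes and snap-chill. Proceed without purification to a 100 µL deamination, where APOBEC remains active.

Yield should rise, although the mechanism and best settings remain unproven. Test complexity by processing halves of one sample each way, matching PCR cycles and read depth, and counting duplicates.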